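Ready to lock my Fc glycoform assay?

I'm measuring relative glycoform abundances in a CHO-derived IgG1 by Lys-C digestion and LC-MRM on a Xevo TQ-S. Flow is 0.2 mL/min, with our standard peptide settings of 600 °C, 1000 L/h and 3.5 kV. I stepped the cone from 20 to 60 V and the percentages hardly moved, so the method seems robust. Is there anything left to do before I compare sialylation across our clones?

Yes, measure in-source fragmentation directly. On this instrument, sialic acid loss can depend on desolvation temperature, desolvation gas and, more weakly, capillary voltage, apparently because it happens as the spray dries. Your percentages could be equally wrong at every cone setting, with sialylated forms too low and smaller forms too high.

1. Pick a sensitive product ion. Try the m/z 138 oxonium ion first, comparing it with 204 and 366. This can gain more signal than voltage tuning.

2. At a sialylated parent's retention time, integrate the parent (P) and the form with one fewer sialic acid (D). Calculate F = D/(D + P). The native smaller form must elute separately, or you will need a pure standard.

3. Move to about 3 kV capillary, 350–450 °C, 400 L/h gas, 40–50 V cone and 50–60 V offset. These starting values suit a quadruply charged Lys-C Fc glycopeptide at 0.15 mL/min in 0.02% TFA.

4. Spend most of your effort varying temperature, gas and capillary voltage together. Run all eight low/high combinations plus replicated center points, model both F and parent signal, and select a region with minimal F and enough signal. Your faster flow may need extra gas, but remeasure F after every increase.

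5. Screen cone and offset against F. If it stays level, set them for sensitivity.

6. Profile a reference sample by released-glycan HILIC with fluorescence detection. For each glycoform, calculate k = reference fraction/MRM fraction. Report kA/Σ(kA) for your clones, where A is peak area.

7. Validate against HILIC on samples that were not used to obtain k, watching especially for low sialylated values.

The support for this is limited to one instrument model and one backbone, so only your own F can tell you how large the loss is. Shorter tryptic glycopeptides, other sources or extreme voltages may still show cone dependence.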